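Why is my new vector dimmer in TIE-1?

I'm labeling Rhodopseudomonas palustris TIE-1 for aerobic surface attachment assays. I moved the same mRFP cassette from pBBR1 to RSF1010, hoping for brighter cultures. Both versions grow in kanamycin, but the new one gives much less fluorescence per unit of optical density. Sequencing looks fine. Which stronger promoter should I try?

Readings like these can arise when a minority of cells carries the plasmid and the rest grow despite selection. A stronger promoter would not fix that. In CGA009, kanamycin maintains pBBR1 mRFP but holds the RSF1010 version poorly, making gentamicin the default.

TIE-1 needs its own comparison. See which drug halts untransformed cells sooner and leaves fewer survivors after ten days on plain agar. Then try your RSF1010 construct with each marker, using qPCR to divide marker copies by single-copy chromosomal gene copies. Reject any version scoring below one.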